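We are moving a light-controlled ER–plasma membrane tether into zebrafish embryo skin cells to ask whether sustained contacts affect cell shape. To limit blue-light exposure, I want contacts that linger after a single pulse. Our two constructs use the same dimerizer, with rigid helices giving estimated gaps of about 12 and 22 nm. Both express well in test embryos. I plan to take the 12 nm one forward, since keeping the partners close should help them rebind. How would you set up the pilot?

Make the 22 nm construct your lead candidate. In cultured mammalian cells, the rebinding argument points the wrong way: longer rigid tethers produce earlier, larger contacts that fade more slowly and retain more area afterward.

That ordering is not established in zebrafish, so pilot both at equal expression and light dose. Follow contact area after the pulse without activating the switch, and fit an exponential decay with a free plateau. Choose by half-time and the fraction remaining above baseline. If you later need a clean reset, reconsider the shorter construct.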